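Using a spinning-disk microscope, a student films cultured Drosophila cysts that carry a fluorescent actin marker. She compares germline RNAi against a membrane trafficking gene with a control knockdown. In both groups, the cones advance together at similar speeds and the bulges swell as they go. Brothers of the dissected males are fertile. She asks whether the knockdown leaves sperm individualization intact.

**Do the movies and offspring settle it?**

No. Cones can travel without enclosing spermatids, while successful cysts maintain fertility. Roughly half could fail unnoticed, though evidence on how often this happens is scant.

**What should she examine?**

She needs transmission electron micrographs of mature cysts, cross-sectioned from several knockdown and control males. Immature cysts normally share cytoplasm.

**When may she say "intact"?**

She may do so when membrane enclosure and cytoplasm removal, scored separately per male, both match controls within a preset margin. Enclosed spermatids can still retain cytoplasm.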